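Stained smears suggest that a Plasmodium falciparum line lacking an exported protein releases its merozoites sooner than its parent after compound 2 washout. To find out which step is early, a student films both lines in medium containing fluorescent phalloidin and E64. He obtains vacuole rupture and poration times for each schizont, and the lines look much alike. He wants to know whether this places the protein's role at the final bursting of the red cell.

An event that still happens under an inhibitor does not necessarily happen on time. E64 allows vacuole rupture and poration, but can roughly double the wait for them and spread them out.

**Question 1. Do the movies show that only the last step differs?**

They do not, because they describe the earlier steps only while cysteine proteases are inhibited. If the mutant gains its lead through those proteases, E64 could erase that lead even though both lines received the same dose. Dividing by two cannot restore a lost difference.

**Question 2. How should he obtain usable times?**

Above all, he should film without E64. He holds mature schizonts of both lines in 1 µM compound 2 for an identical 4–6 hours, then washes them into phalloidin medium at 37°C. Washout is time zero, and filming starts at a fixed time within about 4.5 minutes. A pilot lasting about 30 minutes sets the window, with most parental ruptures expected at roughly 7–21 minutes.

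He scores vacuole rupture when DIC contrast suddenly falls and merozoites become more distinct and mobile. Poration comes only seconds before bursting, so he uses fast frames or reports bursting as its upper bound. Cells already ruptured are recorded as "at or before the first frame", since excluding them would penalize the faster line. He also reports the fraction that never ruptures and confirms abnormal morphology in schizonts never exposed to PKG inhibitors.

**Question 3. What is E64 still good for, and what needs checking?**

In a separate arm, it shows whether poration occurs at all and whether the phenotype needs cysteine protease activity. Laboratories have had mixed results on the delay, and the case for masking is thinner still. In each of several independent experiments, he should calculate mutant minus parent with and without E64, using the same endpoint, and then test whether those differences differ.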